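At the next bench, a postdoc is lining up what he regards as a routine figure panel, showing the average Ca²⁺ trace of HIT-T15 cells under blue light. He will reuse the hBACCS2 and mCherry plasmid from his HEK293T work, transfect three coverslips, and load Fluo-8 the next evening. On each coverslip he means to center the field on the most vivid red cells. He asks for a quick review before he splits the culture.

Heading for the most vivid cells is the normal habit, but in HIT-T15 it selects smaller responses. The habit assumes that more actuator helps until the effect levels off. In this line the response falls with hBACCS2 expression, and strongly expressing cells lack enough usable Orai. His HEK293T experience offers no reassurance, since almost all of those cells respond without any added channel.

The essential revision is to use hBACCS2-IRES-ORAI1-IRES-mCherry. With the species-matched channel made from the same transcript, he will find many responders at all levels of redness.

His schedule is fine provided that it falls 24–36 h after transfection. He should load 2.5 μM Fluo-8/AM without light, use Ringer's with 2 mM CaCl₂ at room temperature, and stimulate and image at 488 nm and 0.2 Hz. The average must include nonresponders, and the legend should count cells excluded for high resting Ca²⁺ or exceeding the dye's range.

I recommend switching all three coverslips to the ORAI1 construct and letting ΔF/F at 100 s determine the expression range he uses.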